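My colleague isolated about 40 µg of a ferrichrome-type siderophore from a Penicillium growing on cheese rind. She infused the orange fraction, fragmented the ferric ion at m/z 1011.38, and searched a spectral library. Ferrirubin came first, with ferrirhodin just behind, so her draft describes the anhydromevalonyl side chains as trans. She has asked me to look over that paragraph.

The match cannot establish geometry, because both isomers fragment similarly while they hold iron. She should strip a portion with 8-hydroxyquinoline and fragment the protonated ligand at m/z 958.47. Strong loss of internal hydroxyornithine (130.074 Da), with all three acyl groups retained, indicates trans. A sparse series of 112.052 Da acyl losses indicates cis. A small peak at 828 is insufficient, since cis can lose acyl plus water (130.063 Da). Few compounds underpin this rule, so an intermediate pattern calls for standards.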